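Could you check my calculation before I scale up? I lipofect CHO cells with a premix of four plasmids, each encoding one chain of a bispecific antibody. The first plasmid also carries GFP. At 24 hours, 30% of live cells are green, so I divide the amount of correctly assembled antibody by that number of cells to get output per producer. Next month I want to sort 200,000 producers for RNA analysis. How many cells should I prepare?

You first need a count of the cells expressing all four plasmids, which GFP cannot give you. Lipofection can deliver thousands of copies to a cell without every plasmid being expressed. Plan for only about a third of expressing cells to show all four. Multiplying individual efficiencies gives too low a share, while Poisson calculations from copy number give too high a share.

1. Give each plasmid a distinguishable reporter. If you lack channels, combine chains onto fewer plasmids.
2. Transfect each plasmid alone for compensation or unmixing.
3. Prepare four controls, each omitting one plasmid, and use each to set the missing reporter's threshold.
4. Gate live singlets above all four thresholds. Report this fraction separately from the fraction showing any reporter.
5. Pilot fixed total DNA and a full dose of each plasmid, comparing all-positive yield, geometric mean intensity and toxicity. Expect extra DNA to add toxicity without rescuing co-expression.
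6. Divide 200,000 by the all-positive fraction, then allow for sorting losses.
7. Reanalyze sorted cells for purity, and compare antibody output from complete, partial and negative populations. Plasmid qPCR cannot confirm co-expression.

For your existing data, use:

Complete fraction = GFP-positive fraction × c / [c + q(1−c)].

Here c is the all-positive share of expressing cells, and q is the share of partial expressers showing GFP. If four plasmids behave alike, q lies between 1/4 and 3/4. Taking c as 1/3 gives 12-20% complete cells, so you may be understating output per producer 1.5- to 2.5-fold. Provisionally, you need 1 to 1.7 million live cells before sorting losses.

Label these as derived estimates. The one-third figure rests on one other cell line and one unoptimized lipid protocol, so measure c in your pilot. Efficient transfection may raise it, and dim reporters can make complete cells look partial.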